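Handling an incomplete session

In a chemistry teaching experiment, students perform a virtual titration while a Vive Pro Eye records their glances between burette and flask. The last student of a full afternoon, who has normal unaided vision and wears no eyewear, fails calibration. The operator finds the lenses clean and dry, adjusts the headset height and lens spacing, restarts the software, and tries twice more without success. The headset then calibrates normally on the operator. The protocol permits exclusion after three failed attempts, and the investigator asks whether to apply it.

Exclude the student from the gaze analysis as the protocol directs, and recruit a replacement if the sample requires one. Record the attempts and adjustments, and include the case when reporting how many participants could not be tracked.

Exclusion is premature in a similar-looking circumstance, when the person wears glasses. Frames entering this headset can carry its lower rubber flaps against the lenses and mask the infrared illuminators, even though the scene may look normal. Condensation can add to the trouble. Such a participant should be refitted in a warmed headset, with the flaps turned down, before any decision is made.

This student has no frames to displace the flaps. The headset has also been running all afternoon, and its lenses were dry on inspection. Fit and software have received the usual attention, and the operator's successful calibration argues against a general equipment fault. Video-based trackers occasionally fail on an individual for reasons that cannot be identified during a session, and a rule set in advance is the proper way to handle that outcome.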